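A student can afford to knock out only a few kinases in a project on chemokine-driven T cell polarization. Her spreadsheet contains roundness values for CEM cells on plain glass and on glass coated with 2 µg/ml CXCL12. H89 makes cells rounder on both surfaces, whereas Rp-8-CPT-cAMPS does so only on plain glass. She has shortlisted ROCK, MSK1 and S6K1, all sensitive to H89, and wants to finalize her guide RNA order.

Question 1: Do these data justify leaving PKA off the order?

No. The Rp compound competes with cAMP, so activity confined to resting cells may mean that stimulation overpowers it. Nor does Gi coupling exclude PKA, since CXCL12 promptly elevates cAMP in CEM cells, with calcium partly responsible. Her shortlist could omit the relevant kinase.

Question 2: Which experiment should most influence her spending?

She should retest the same antagonist concentration on weaker coatings, including 0.5 to 0.7 µg/ml, going lower if needed while controls still polarize clearly. For each treatment, she should subtract plain-glass roundness from coated-glass roundness at five minutes. If Rp now shrinks that difference, PKA remains a candidate.

Question 3: What would settle the list?

PKA earns its place if, additionally, a biosensor shows activation before polarization and cell-permeant Ht31, which disrupts PKA anchoring, inhibits where its inactive control does not. Because the competition argument has only indirect support, she should also monitor PKA under strong stimulation with Rp present. Polarization despite silenced PKA would favor her original shortlist.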